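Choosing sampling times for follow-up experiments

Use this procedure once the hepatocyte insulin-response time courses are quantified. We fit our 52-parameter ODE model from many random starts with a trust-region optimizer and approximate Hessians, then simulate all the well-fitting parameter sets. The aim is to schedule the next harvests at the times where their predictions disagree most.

1. Confine each step to the gradient–Newton plane, minimizing the quadratic model there within the trust radius. Exact full-space steps usually yield fewer good fits per gradient evaluation, probably through greater exposure to Hessian errors.
2. Test both solvers on identical starts, because the advantage is not seen everywhere. Tally fits within two negative log-likelihood units of the combined best, in total and per gradient evaluation. Switch only if exact steps clearly win.
3. Collect fits with the chosen solver before scheduling harvests, since too few can hide disagreement between predictions.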